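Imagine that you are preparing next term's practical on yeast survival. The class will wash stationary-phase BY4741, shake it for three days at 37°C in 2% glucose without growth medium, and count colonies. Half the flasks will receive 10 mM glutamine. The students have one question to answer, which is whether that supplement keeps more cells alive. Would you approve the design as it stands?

Any rescue experiment in this system should make you look at the sugar concentration. These cells die about equally in 10 mM glucose and in 2%, which is 110 mM, yet some rescuers show up only at the lower dose. Add 110 mM proline, or delete YCA1, and you get roughly three logs of protection at 10 mM that you would miss at 2%. If the class were testing unknown compounds, you would need both concentrations.

Now look at what goes into these flasks. Glutamine at 10 mM protects about as well in 2% glucose as in 10 mM. The students will see its effect at the customary dose, and they are drawing no conclusions about any other supplement. A second concentration would double their plating and give them the same answer.

So here is what they do. They grow the yeast in YPD for 48 hours at 30°C and wash it twice, to keep leftover medium out of the assay. They suspend it at an OD600 of 1.3 in unbuffered 2% sorbitol with 2% glucose, with or without glutamine, using several independent cultures. They also prepare the same pair without glucose, which shows how the cells fare without sugar and whether the supplement does anything alone.

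They plate serial dilutions immediately, shake the flasks at 37°C, and plate again at 72 hours. Have them cover a wide range of dilutions, because the unsupplemented cells in glucose will lose around four to five logs.

For each flask, survival is the final count of colony-forming units divided by the starting count. Protection is the base-ten logarithm of survival with glutamine divided by survival without it, and they should report it with a confidence interval across cultures.

Approve the practical, and run it at 2% glucose.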